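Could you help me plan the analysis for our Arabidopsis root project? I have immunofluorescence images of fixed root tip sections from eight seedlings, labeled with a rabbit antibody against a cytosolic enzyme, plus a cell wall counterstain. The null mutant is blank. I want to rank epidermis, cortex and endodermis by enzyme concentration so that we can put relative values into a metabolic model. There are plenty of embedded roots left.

Use those roots to see whether a second antibody puts the layers in the same order. Your mutant establishes specificity, but the epitope might be more exposed in one layer than another. Extra seedlings would simply reproduce that error. I cannot say how likely this is in roots, so test it directly.

Obtain an antibody raised in another host, ideally to a separate part of the enzyme. Titrate the pair and apply them together, with single-antibody and dye-swap controls. Segment cells from the wall stain and measure both mean signals above background, A and B.

For each clearly labeled cell, work out log2(A/median A) − log2(B/median B), with medians from that image. Summarize by layer, treating seedlings as replicates. A shift of one between layers means that your model input changes twofold with the choice of antibody.

Keep the ranking if both reagents support it and the shifts are small compared with the layer differences. If they conflict, or the model needs true concentration ratios, use mass spectrometry on sorted cells. Antibody agreement alone does not prove linearity.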